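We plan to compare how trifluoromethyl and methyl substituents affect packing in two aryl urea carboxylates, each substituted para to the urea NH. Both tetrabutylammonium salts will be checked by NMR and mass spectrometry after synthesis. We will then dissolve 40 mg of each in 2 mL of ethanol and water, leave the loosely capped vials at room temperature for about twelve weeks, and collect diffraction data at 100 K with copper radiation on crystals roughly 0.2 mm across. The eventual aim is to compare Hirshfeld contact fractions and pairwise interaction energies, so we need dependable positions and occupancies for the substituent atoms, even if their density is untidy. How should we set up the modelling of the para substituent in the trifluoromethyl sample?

What would I normally expect? Aryl trifluoromethyl groups often show rotational disorder, even at 100 K, so two restrained orientations with occupancies summing to one would be the usual model.

Could the measurement mislead me? Copper absorption is modest and correctable for a light-atom crystal of 0.2 mm, and radiation damage is unlikely at this temperature. The cation may be disordered, but its connectivity should distinguish it from the substituent.

Do I know that the crystal still contains trifluoromethyl? The NMR and mass spectra establish that only before twelve weeks in aqueous ethanol with an equivalent of carboxylate base. Deprotonating a nitrogen para to trifluoromethyl allows fluoride loss through an aza-quinone methide, after which water or ethanol could give the acid, carboxylate or ethyl ester. Carboxylate is a weak base and the urea carbonyl tempers donation from nitrogen, so this should be slow. Still, the exposure is long, evaporation concentrates the solution, and a minor product could crystallise preferentially.

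Would refinement expose that? Not necessarily, because six restrained partial fluorines could absorb the density of two oxygens and pass as untidy disorder, corrupting both the contact fractions and the energies.

What would distinguish them? I would look for three peaks or a ring of density about 1.33 Å from a tetrahedral carbon, versus two peaks about 1.2 to 1.3 Å from a planar carbon, probably with short hydrogen bonds.

How would I proceed, then? I would initially omit the terminal atoms and let the difference map establish the geometry. If it supports trifluoromethyl, I would refine it with distance and displacement restraints, adding a second orientation only where needed. I think intact, disordered trifluoromethyl is the likelier outcome, but not certain enough to assume. Before fixing total fluorine occupancy, I would check redissolved crystals from that vial by fluorine NMR and mass spectrometry.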